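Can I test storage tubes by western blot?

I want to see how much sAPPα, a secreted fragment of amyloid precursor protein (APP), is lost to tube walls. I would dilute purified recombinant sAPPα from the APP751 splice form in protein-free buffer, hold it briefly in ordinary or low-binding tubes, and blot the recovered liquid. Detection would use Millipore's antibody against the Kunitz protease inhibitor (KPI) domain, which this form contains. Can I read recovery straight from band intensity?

Your tubes contain just one purified protein, and that settles it. In human frontal cortex detergent extracts, this antibody detects an unidentified band near 100 kDa, and its 120 kDa signal cannot distinguish cleaved from full-length APP. Those samples need alignment against cleavage-specific antibodies.

You are supplying a known sAPPα, with no tissue proteins or full-length APP to confuse it with. Load equal volumes within the linear detection range and subtract background. Divide each tube's band intensity by that of a freshly diluted reference, and choose the tube with the higher recovery.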